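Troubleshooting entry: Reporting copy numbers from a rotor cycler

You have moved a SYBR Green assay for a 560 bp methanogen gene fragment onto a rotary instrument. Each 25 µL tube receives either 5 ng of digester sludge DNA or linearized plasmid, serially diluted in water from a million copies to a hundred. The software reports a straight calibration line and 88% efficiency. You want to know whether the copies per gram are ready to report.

Your standard tubes hold picograms of DNA at most, while the sludge tubes hold nanograms. With long products, nearly DNA-free reactions can amplify less efficiently, inflating sample counts severalfold despite a respectable calibration line. Rerun with pUC19 lacking your primer sites at 0.05 ng/µL final, in the master mix for every tube. Export fluorescence without baseline subtraction, estimate baselines in LinRegPCR, and fit log10 fluorescence over four to six exponential cycles. Each tube's percent efficiency is 100 × (10^slope − 1). Report once standards and sludge agree. Evidence is limited, so include carrier-free tubes for comparison.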